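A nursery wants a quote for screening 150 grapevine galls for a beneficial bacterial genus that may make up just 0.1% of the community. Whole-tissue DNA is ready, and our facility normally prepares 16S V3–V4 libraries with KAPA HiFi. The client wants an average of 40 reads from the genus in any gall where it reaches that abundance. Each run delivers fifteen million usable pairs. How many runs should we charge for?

A quote for one run would wrongly count every read as bacterial. Standard primers also copy organelles, so the bacterial fraction is f = B / (B + C + M), where B, C and M count bacterial, chloroplast and mitochondrial amplicons. Usually C dominates.

Efficient extension needs a paired 3′ end. Ending the reverse primer on a conserved bacterial base that differs in chloroplast therefore pushes C towards zero. However, expect KAPA HiFi to excise that mismatch, restoring C. Join the last two bases with a phosphorothioate bond from the outset, or use non-proofreading Taq. Confirm that the primer still covers the client's genus.

Outcomes vary between laboratories, so pilot both primer versions. Only with suppression confirmed is f provisionally 0.3–0.9, with M making up most of the remainder.

Each gall needs D = 40 / 0.001 = 40,000 bacterial reads. With R pairs and pooling margin s, a run holds N = R × f / (D × s). Taking f = 0.3 and s = 1.5 gives 75 galls, hence two runs. Finalise the quote using the lowest pilot fraction.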